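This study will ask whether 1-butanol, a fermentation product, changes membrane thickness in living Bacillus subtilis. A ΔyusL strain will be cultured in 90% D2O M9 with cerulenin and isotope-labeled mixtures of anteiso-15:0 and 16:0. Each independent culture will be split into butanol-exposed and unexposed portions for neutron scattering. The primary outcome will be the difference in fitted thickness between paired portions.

An estimate from prematurely harvested cells could mix butanol's effect with an incomplete shift to supplied fatty acids, and could rest on incorrect contrast values. We will therefore not accept the calculated 0.25% carryover after two 1:20 passages as evidence of readiness. The schedule will allow the five to eight passages reported for clearance and adaptation, counted after acclimation to heavy water.

Each culture must satisfy three requirements before it is split. First, GC/MS of the starter and all passages must show unsupplied native chains falling below a threshold fixed beforehand from the thickness model's sensitivity. Second, consecutive passages must take comparable times to reach the same density. Third, a matched culture receiving cerulenin without fatty acids must fail to grow.

Cultures missing either of the first two requirements will undergo further passaging and measurement, with a medium-and-BSA blank examined for persistent chains. Failure of the third will trigger a new series with freshly titrated inhibitor.

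Only qualifying cultures will enter the butanol comparison, and each pair will be fitted using the labeling measured in its own harvest.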